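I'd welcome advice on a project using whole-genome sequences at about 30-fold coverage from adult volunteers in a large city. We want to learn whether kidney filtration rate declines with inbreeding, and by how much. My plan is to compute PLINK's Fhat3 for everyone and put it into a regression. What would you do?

First validate calls of homozygous runs over 1.5 Mb, ideally against arrays in a subset. Their genomic fraction, F_ROH, is the score to try first.

On human arrays, Fhat3 (F_UNI) picks up extra, weakly informative homozygosity, multiplying the slope by roughly var(F_ROH)/var(F_UNI), with outbred samples suffering most. Labs reach differing results, and this isn't established for sequencing. So run separate and combined regressions, checking that ratio and whether Fhat3 contributes much.

If the runs validate and nothing clearly conflicts, lead with F_ROH.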